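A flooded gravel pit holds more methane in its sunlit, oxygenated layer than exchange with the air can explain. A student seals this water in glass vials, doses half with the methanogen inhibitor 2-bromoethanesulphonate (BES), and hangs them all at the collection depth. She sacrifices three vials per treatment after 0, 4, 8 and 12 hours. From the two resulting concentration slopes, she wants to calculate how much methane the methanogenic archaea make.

Begin with what changes the concentration inside each vial.

1. In a control vial, methanogens produce methane at rate M. Let N be all other production minus oxidation. Then:

   control rate = M + N

2. BES stops a fraction e of methanogenesis, leaving (1 − e)M.

3. BES can also raise methane production in illuminated, oxygenated water, sometimes many times over, even where no methanogen activity is detectable. Photosynthetic bacteria may be responsible, although that rests on limited correlative evidence. Call the extra net production S:

   BES rate = (1 − e)M + N + S

4. Subtracting removes N but leaves S:

   control rate − BES rate = eM − S

5. Call this difference D and rearrange:

   M = (D + S) / e

The familiar reading, M = D, thus assumes that e = 1 and S = 0. Incomplete inhibition and stimulation both make it too low.

6. Now suppose the slopes match and inhibition is perfect. With D = 0 and e = 1, the equation gives M = S. Since S is unknown and can exceed the whole control rate, the comparison sets no upper bound on M. More replicates sharpen D without revealing S. Such cancellation is an inference from the accounting, but the slopes cannot exclude it.

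7. The missing information must therefore come from another measurement. The student should filter water at the start and end, above all from unamended vials, and quantify mcrA and methanogen 16S rRNA genes and transcripts. If sufficiently sensitive assays find none, a minor role is supported. Expression together with a decrease under BES supports some contribution, without fixing its size.

8. Because D can have either sign, she should compare slopes with a two-sided test. Because S varies even within one lake, she should repeat across dates and apply no fixed correction.

With only her two slopes, she can report D as the net effect of BES.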